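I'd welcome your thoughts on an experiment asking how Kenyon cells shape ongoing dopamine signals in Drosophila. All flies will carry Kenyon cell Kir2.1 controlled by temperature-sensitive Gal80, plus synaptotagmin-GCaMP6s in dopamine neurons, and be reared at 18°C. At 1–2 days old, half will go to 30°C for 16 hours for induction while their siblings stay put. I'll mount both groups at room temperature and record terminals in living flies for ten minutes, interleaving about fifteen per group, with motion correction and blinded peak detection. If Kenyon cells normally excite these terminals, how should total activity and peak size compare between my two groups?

I'll follow the manipulation first. At 18°C, Gal80 keeps Kir2.1 off. At 30°C that repression lifts, and the accumulating channel hyperpolarises Kenyon cells and reduces their transmitter release. If they normally excite the dopamine terminals, those terminals lose part of their drive.

Would the silencing be there when I record? Sixteen hours is a reasonable induction period, although suppression may be incomplete. Gal80 can recover at room temperature, but that only stops new transcription. Channels already in the membrane should last many hours, far longer than mounting and a ten-minute recording.

What gives me more pause is that only the induced flies have been warmed. They will be physiologically a little older, may carry somewhat more indicator, and reach room temperature by cooling while their siblings reach it by warming. Some dopamine neurons respond to temperature changes. However, those sensory responses should largely adapt during mounting, both groups are recorded at the same temperature, and expressing signals as ΔF/F removes much of any difference in indicator abundance. To erase or reverse the predicted result, a moderate overnight warming would have to leave a lasting increase in activity comparable to the whole Kenyon cell contribution. I think a smaller shift is more likely. These two groups cannot measure that shift, so I'd put flies lacking Kir2.1 through both temperature schedules before attributing the entire difference to silencing.

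I therefore expect the induced flies to show lower total activity and smaller calcium peaks than their 18°C siblings. I wouldn't expect silence, because the dopamine neurons keep their other inputs and their own firing. Detected peak counts may also fall as smaller events slip below threshold, which would understate the drop in mean peak size, so integrated ΔF/F over the ten minutes should show the reduction most clearly.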